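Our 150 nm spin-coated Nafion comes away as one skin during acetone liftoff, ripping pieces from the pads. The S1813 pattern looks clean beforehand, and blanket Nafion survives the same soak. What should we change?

Most likely the Nafion is continuous over the resist sidewalls, tying the film on the pads to the film you want to remove. S1813 is only about 1.3 µm thick with sloping edges. That sounds ample for 150 nm, but the Nafion arrives as a much thicker liquid layer that can submerge the step and dry as one sheet. Acetone removes the resist but leaves that skin intact, as your blanket test suggests, so you need to break the connection.

1. Use much thicker resist. With your existing mask, start with 15 to 20 µm of a positive resist such as AZ 4620, since deep wells help isolate each pad as the solvent evaporates. The minimum thickness is uncertain, so test your smallest pads on a spare, checking their edges and thickness. An acetone-strippable negative or image reversal liftoff resist adds an undercut, but needs the opposite mask polarity, and spun liquid can still wet an undercut.
2. Check that the dispersion isn't attacking the resist. Its alcohols can dissolve S1813 and smear a pattern that looked clean beforehand, though thick resist can tolerate a brief spin. Spin immediately after dispensing, and use a more water-rich dispersion if you see attack.
3. Dry at only 60 to 80 °C for a few minutes before liftoff. Save the 120 °C anneal for afterwards, because it toughens the skin and makes the resist harder to strip.
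4. Descum in oxygen plasma for 15 to 30 seconds before coating. Developed openings can carry residue that your blanket samples never had, weakening adhesion. Lift off with gentle rinsing, without sonicating or pulling the skin.

For a quick diagnosis, spin just the dispersion's solvent mixture onto patterned resist and inspect it. Rounded or missing edges mean solvent attack. If the pattern survives, ragged Nafion edges after liftoff point to bridging, while whole pads peeling cleanly suggest poor adhesion as well. If deep wells still bridge, deposit less Nafion. If isolated pads peel, try 120 °C for 20 minutes before liftoff to promote bonding, checking that the resist still strips.

If one more round still tears, switch to etching. Coat and anneal blanket Nafion, pattern resist over the pads, clear the rest in oxygen plasma and strip in acetone, which you know your film survives. Developer can exchange cations into Nafion, so finish with dilute acid and water rinses if you need the proton form.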